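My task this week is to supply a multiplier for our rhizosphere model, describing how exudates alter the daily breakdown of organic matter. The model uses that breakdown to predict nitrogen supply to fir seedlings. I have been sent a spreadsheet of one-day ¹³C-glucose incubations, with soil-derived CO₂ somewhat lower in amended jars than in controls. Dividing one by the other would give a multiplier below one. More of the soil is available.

These numbers come from whatever microbes respire. Cells fed glucose can burn less native carbon while releasing several times more nitrogen from organic matter. My multiplier could therefore push nitrogen supply in the wrong direction.

Before fitting anything, I'll repeat the incubation with ¹⁵N pool dilution beside it. Moisture-matched jars of every treatment will receive about 3 mg N per kg as 99 atom% ¹⁵NH₄Cl. After KCl extraction at 0, 4 and 24 hours and diffusion onto acid traps, I'll have ammonium-N, M, and its atom% excess, E. Gross mineralisation across interval t is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), or (M/t) × ln(E₀/Eₜ) for a constant pool.

If both fluxes shift the same way from controls, I can better trust the direction. If they diverge, I'll flag decoupling and supply separate carbon and nitrogen responses.

Gross release may include microbial turnover, and microbes will take some before seedlings can. Support for this effect is slim, especially in nitrogen-rich soil, so I'll test several doses in ours and make no long-term extrapolation.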